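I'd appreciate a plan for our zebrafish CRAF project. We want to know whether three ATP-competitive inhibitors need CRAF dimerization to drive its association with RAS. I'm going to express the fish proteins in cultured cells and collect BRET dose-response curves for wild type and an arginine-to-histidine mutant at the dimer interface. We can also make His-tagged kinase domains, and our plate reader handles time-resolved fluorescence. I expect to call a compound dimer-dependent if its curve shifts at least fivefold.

Hold off on that cutoff. In a RAF kinase, an interface mutation can itself weaken binding of some inhibitors severalfold, enough to reach your threshold, while sparing others. This isn't established for fish CRAF, so find out for each of your three compounds.

1. Build a tracer displacement assay for both kinase domains. Start with 50 nM protein, 2 nM europium anti-His antibody and 60 nM Alexa Fluor 647 ATP-site tracer in 50 mM HEPES pH 7.5, 100 mM NaCl, 3 mM DTT, 10 mM MgCl2, 1 mM EDTA and 0.01% Brij-35.
2. Titrate the tracer to obtain its Kd for each protein. Sharing one value could disguise a change in inhibitor affinity.
3. Add each inhibitor as a dilution series and leave it for an hour at room temperature. Excite at 340 nm and take the 665/615 nm emission ratio. Subtract blanks containing only antibody and tracer, scale to vehicle, and fit four-parameter curves.
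4. Reduce the protein if any IC50 comes close to its concentration, where real differences can vanish. Once ligand depletion is small, compare Ki = IC50 / (1 + [tracer]/Kd).
5. Test whether the mutation actually stops drug-induced dimers. Use BRET between membrane-targeted kinase domains, treating for two hours at 37 °C, and run RAS association for both variants over the same doses.
6. For a compound that binds the mutant poorly, first try concentrations you have shown to saturate both variants in cells. If that fails, move to another inhibitor or interface mutant and repeat the checks.

Judge each compound separately. With binding intact and induced dimers gone, losing RAS association supports dependence, and keeping it supports independence. If the mutant still dimerizes, that comparison cannot decide the question. Assign a mechanism to the compounds that pass both checks, and present the other curves with the requirement marked as undetermined.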